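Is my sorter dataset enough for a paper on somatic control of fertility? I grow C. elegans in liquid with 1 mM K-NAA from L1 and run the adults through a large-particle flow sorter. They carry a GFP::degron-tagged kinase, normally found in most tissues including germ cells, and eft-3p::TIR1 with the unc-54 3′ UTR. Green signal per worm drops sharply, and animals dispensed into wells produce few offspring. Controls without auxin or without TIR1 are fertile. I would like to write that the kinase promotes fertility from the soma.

**Best answer**

Not yet. Your sorter adds together signal from overlapping tissues, so it cannot show that the germ cells kept their kinase. They may not have. Despite its somatic design, your driver can strongly deplete germline protein under long auxin exposure, probably because a little TIR1 is made there. Your controls would be fertile whichever tissue was responsible.

Support for this comes from a single target, and experience differs between labs, so test your own strain:

1. Cross in an independent germline marker and take worms from the liquid cultures to a confocal microscope, keeping the same dose, exposure time and age. Use the marker to find the gonad's middle plane, then average GFP over about three distal regions. This measurement matters most, so repeat it for every driver.
2. Image worms with driver and marker but no tagged kinase to get a blank, B. Image tagged worms lacking TIR1 to get a reference, R. For a sample reading S, the share left is (S − B)/(R − B).
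3. Include each driver without auxin. Both eft-3p and sun-1p drivers can lower target levels unprompted, which makes untreated siblings a poor reference.
4. Run your offspring assay with sun-1p::TIR1, which depletes in the germ line. Reduced fertility reveals a germline role. Normal fertility, with depletion at least as deep as under eft-3p, means germline loss alone is insufficient.
5. Run it with ges-1p for intestine and lim-7p for sheath, verifying that germline GFP survives. These drivers may also reach other somatic cells.
6. Get a second line of evidence by comparing germline-restricted RNAi with whole-animal RNAi.

You can claim somatic action if a somatic driver lowers fertility while measurably sparing germline kinase. For now, write that depleting the kinase reduces fertility and that the responsible tissue is unknown.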